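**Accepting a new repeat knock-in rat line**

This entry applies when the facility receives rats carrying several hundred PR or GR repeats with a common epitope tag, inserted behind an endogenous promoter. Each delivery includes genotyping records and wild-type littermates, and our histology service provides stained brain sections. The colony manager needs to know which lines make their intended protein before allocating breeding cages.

1. **Freeze unfixed tissue from every line.** Histology alone could reject a good line, because long, endogenously expressed polyPR can be unstainable, unlike matched polyGR or short, overexpressed polyPR.
2. **Run quantitative RT-PCR from a common upstream exon junction into the tag.** This avoids the repeat and the wild-type allele. Report 2^(−ΔΔCt) relative to a housekeeping gene and one knock-in line.
3. **Homogenize in RIPA with 2% SDS and sonicate.** Denaturation helps expose epitopes. Keep the supernatant after 20 minutes at 13,000g and room temperature.
4. **Base acceptance on a sandwich immunoassay for each repeat.** RNA alone does not prove protein. Include wild type for background and the other line for specificity. If it is negative, check sensitivity and repeat integrity.
5. **Pilot tag and repeat stains beside wild-type and positive controls.** The evidence is limited to mice, so rats need checking. Two blank stains cannot prove absence, since both require enough accessible epitope.
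6. **Keep lysate-positive lines with blank sections.** Record them as expressing, with localization unknown, because they may still develop disease.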